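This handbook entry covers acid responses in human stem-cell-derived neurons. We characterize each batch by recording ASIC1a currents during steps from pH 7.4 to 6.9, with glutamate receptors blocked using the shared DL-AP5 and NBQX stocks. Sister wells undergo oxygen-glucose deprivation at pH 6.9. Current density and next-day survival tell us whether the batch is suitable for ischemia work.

These currents arise when protons open ASIC1a, and glutamate, aspartate, NMDA, AMPA and L-AP5 directly amplify that opening in mild acid.

1. Replace DL-AP5 with 50 µM D-AP5, because the racemate contains the potentiating isomer.
2. Match final pH within 0.02 units, because small errors imitate potentiation.
3. Run vehicle and blocker survival wells with and without ASIC1a inhibition (100 ng/mL psalmotoxin-1), because even nonpotentiating blockers can elevate glutamate during deprivation and aggravate ASIC-dependent death.
4. Compare both isomers at pH 7.0 in your line, because the evidence is limited.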